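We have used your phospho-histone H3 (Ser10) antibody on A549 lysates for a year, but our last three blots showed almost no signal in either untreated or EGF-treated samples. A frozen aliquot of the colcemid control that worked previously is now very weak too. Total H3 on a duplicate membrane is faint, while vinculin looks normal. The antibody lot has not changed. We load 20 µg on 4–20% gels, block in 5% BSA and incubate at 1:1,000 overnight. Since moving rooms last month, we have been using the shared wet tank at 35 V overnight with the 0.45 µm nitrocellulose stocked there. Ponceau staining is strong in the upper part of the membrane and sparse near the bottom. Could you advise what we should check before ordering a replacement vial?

The most likely cause is that histones are passing through the membrane during your new transfer, so please hold off on replacing the antibody. H3 is only about 17 kDa and is poorly retained by 0.45 µm nitrocellulose overnight. That would explain the faint total H3, weak colcemid control and sparse lower Ponceau staining, while the much larger vinculin looks normal.

We recommend switching to 0.2 µm nitrocellulose and transferring at 100 V for 45 to 60 minutes with cooling. Make your own fresh buffer with 25 mM Tris, 192 mM glycine and 20% methanol, without SDS. If the shared buffer contains SDS or too little methanol, it will add to the loss of small proteins. You can also use 0.2 µm PVDF, prewetted in methanol. Keep your blocking and antibody conditions as they are.

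To confirm the cause in one experiment, run the colcemid control and an A549 lysate in duplicate sets. Transfer one set as above and the other under your current conditions, with a 0.2 µm membrane placed behind the usual one. Ponceau should reveal the core histones at roughly 11 to 17 kDa. Finding them on the backing membrane, or recovering them with the shorter transfer, gives you the answer before you use any antibody.

If histones are missing from all the membranes, stain an untransferred gel with Coomassie and check that the 10 and 15 kDa markers have not run off. If the markers are present but histones are faint, prepare fresh samples in SDS buffer with protease and phosphatase inhibitors and sonicate them, since histones are easily discarded with the chromatin pellet. This is less likely because your previously good control has weakened too.

Should total H3 recover while phospho-H3 stays weak, try a fresh antibody dilution on a newly prepared colcemid control. If that also fails, send us the lot number with your blot and Ponceau images, as a replacement would then be reasonable.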